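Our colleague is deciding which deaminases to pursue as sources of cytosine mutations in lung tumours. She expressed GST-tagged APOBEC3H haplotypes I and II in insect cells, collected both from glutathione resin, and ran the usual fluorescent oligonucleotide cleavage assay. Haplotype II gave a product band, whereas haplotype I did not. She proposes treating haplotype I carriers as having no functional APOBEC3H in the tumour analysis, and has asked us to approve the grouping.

Review: This gel cannot justify the grouping. GST-tagged haplotype I from insect cells can lose all detectable activity on leaving the resin, so she risks classing carriers of a working enzyme as null. The loss is unquantified and its cause unknown, and neither faster handling nor RNase can be relied on to rescue an eluate. She should repeat the assay without eluting, using these starting conditions.

1. Capture fresh protein on the day of the assay, because even bound enzyme deteriorates at 4°C. Prepare the E56A catalytic mutant alongside.
2. Wash with cold PBS containing 250 mM NaCl and 1% Triton X-100, then with the same buffer lacking detergent.
3. Resuspend to a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
4. Dispense 18 µL portions at once through a wide-bore tip, remixing between portions. Check on a stained gel that enzyme amounts match, since equal lysate inputs need not contain equal enzyme.
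5. Add 2 µL of 1 µM fluorescent oligonucleotide with a single cytosine preceded by thymine. Keep the beads suspended for two hours at 37°C.
6. Spin down the resin, treat the supernatant with uracil DNA glycosylase and then alkali, and resolve it on a denaturing gel.
7. Subtract background and calculate product/(product + remaining substrate).

The E56A and no-glycosylase lanes should lack product, while a uracil-containing oligonucleotide incubated with beads should be recovered and cleaved. For a faint signal, she can use more or fresher beads and try RNase A in parallel, as RNA can inhibit the enzyme.

If bound haplotype I is active, its carriers cannot be grouped as null on catalytic grounds. That would keep it among the candidates, although it would not show that it caused the tumour mutations.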